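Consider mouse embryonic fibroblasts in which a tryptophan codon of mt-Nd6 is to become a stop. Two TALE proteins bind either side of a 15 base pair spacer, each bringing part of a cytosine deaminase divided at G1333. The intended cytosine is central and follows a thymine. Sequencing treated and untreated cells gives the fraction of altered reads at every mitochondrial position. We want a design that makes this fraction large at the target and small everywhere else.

The usual approach assigns the halves arbitrarily, assuming that reunion alone determines editing. However, the TALEs probably constrain how the enzyme faces the helix, so the two strands are edited unequally.

For central cytosines, the observed preference is for the strand recognized by the TALE bearing G1333-N. The design follows from this. A tryptophan stop requires editing the noncoding strand. Nd6, unlike the other mouse mitochondrial protein genes, has its coding sequence on the heavy strand. Our cytosine is therefore on the light strand, whose TALE takes G1333-N, while the heavy-strand TALE takes G1333-C. The premise is empirical and narrowly tested, so confirm it against the reciprocal pair.

Altered reads elsewhere combine background with unintended deamination. Hence define R as mean non-target cytosine-to-thymine frequency in treated cells divided by that in untreated cells. Background alone gives R = 1. The excess depends on editor abundance, so reducing expression through a 3′ hammerhead ribozyme, T2A linkage or both can move R towards one. Intended editing also needs enzyme and must be remeasured.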